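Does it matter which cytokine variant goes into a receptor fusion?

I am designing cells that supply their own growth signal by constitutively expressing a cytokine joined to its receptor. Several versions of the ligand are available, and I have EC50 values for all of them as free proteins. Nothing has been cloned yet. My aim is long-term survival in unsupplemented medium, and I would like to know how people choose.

Most people take the lowest EC50, or reason that tethering saturates the receptor and any variant will do. Both shortcuts confuse binding with continued signaling. A potent ligand can produce an almost silent fusion, while one too weak to be useful in solution can maintain survival and division.

Build a grid instead. Put ligands from strong to heavily attenuated on one axis, and linkers of different lengths and compositions on the other, all able to reach between the termini. You need the full grid because linker preferences differ among ligands.

Take away external cytokine and run starved and supplemented controls. Measure the downstream signal, such as phospho-STAT5, at first expression and about day three, in both engineered cells and their unmodified neighbors. Base your choice on this ratio:

Enrichment = reporter-positive fraction on withdrawal day five / fraction on day one.

Look for values above one, backed by Bcl-2 staining and proliferation dye dilution.

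Weaker is not always better. The evidence comes only from mouse Tregs with an engineered IL-2 receptor, so your grid must establish the order in your cells.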